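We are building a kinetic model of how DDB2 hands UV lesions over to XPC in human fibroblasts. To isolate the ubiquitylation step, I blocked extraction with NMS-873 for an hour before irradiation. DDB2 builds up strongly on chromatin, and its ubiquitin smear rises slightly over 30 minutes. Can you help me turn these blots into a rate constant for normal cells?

Repeat the time course without inhibitor before fitting anything. Like proteasome blockade, prior p97 inhibition can sharply curtail induced ubiquitylation, probably by exhausting free ubiquitin. DDB2 can then pile up while poorly modified, so your rate could be far too low.

Run vehicle and pretreated cells together, including unirradiated controls. Calculate ubiquitin over recovered DDB2, relative to unirradiated vehicle. Reports conflict, so let this comparison establish whether your cells are affected. If pretreatment lowers the response, fit the vehicle data with a removal term included.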